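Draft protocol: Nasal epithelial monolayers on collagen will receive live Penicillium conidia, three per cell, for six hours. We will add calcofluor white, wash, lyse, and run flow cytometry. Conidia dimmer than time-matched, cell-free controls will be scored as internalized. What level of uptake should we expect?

Comments: This classification assumes that living targets stay stainable throughout the experiment. Stress can remove the very property used for recognition. Neurons strongly expressing an introduced gene, for instance, sometimes lose their identifying counterstain, possibly through disrupted protein synthesis.

Here, any external conidia that lost stainability would raise apparent uptake. Aspergillus conidia do stain weakly outside bronchial cells, probably because germination stalls, and cell-free controls miss this. For Penicillium it remains a suspicion, so establish the figure by position:

1. Prelabel all conidia and hold serum constant.
2. Fix early and at six hours, then apply fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes).
3. In confocal z-stacks, count only fully enclosed conidia as internal.
4. Accept flow results from parallel wells only if they show separate populations and agree with imaging.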